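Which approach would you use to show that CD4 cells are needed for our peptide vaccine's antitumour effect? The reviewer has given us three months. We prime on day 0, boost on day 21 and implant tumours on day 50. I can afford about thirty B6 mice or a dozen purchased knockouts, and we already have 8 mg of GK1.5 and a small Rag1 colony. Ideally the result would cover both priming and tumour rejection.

I would buy the thirty B6 mice and deplete with GK1.5 in two separate windows. Knockouts cannot separate priming from rejection, and CD4 knockouts develop class II-restricted CD8 cells that complicate interpretation.

I would use four groups:

- Six unvaccinated mice establish baseline tumour growth.
- Eight vaccinated mice receive rat IgG2b isotype control in both windows.
- Eight vaccinated mice receive GK1.5 on days -3, -1, 7 and 19, covering prime and boost.
- Eight vaccinated mice receive GK1.5 on days 47, 49, 56 and 63, covering rejection.

At 100 µg intraperitoneally per dose, this uses 6.4 mg, leaving enough for top-ups or a day 70 dose. That amount usually depletes well, whereas the common 200 µg dose would exceed your stock. Confirm over 95% depletion in blood before priming and implantation, using the non-competing clone RM4-4 and checking CD3-positive, CD8-negative cells, since bound GK1.5 masks CD4.

The main catch is slow recovery. The early group may still be short of CD4 cells on day 50, so lost protection alone would not prove a priming defect. Count their CD4 cells before implantation, and measure vaccine-specific CD8 responses in blood on days 7 and 28 by tetramer or peptide restimulation for a direct readout. If the reviewer cares only about the first immunisation, give just the first two doses to allow more recovery.

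GK1.5 also removes regulatory T cells, which can improve tumour control and hide a helper requirement. If your tumour is known to respond this way, use five groups of six, adding unvaccinated mice with late depletion. That needs 7.2 mg.

Keep the Rag1 mice as a fallback for transferring immune CD8 cells with or without CD4 cells, although homeostatic expansion makes this less clean. Order the B6 mice now, because a week of acclimatisation, fifty days to implantation and three to four weeks of tumour measurements leave time for only one run.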